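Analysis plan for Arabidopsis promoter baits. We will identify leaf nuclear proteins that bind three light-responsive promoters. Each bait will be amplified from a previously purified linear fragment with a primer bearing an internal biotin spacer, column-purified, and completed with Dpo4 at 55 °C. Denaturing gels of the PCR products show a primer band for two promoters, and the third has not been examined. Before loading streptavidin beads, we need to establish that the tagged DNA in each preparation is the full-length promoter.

Loss of a primer band does not prove that the primers were destroyed. Dpo4 retains activity at the 37 °C used for Exonuclease I digestion, where weakly complementary primers can anneal and be extended. The resulting dimers resist digestion, may be recovered from a column, and could carry biotin onto our beads. We will therefore remove polymerase and dNTPs before digesting any bait that may contain primers.

**Assignment.** Each PCR product will be assessed by denaturing PAGE with SYBR Gold. Only those with undetectable primers may be digested directly in the Dpo4 mixture. Positive and unexamined products, currently all three, require the additional purification regardless of their earlier column.

**Processing.**

1. We will column-purify as soon as the 55 °C incubation ends. A short heat treatment cannot replace this step, because Dpo4 tolerates heat.
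2. We will add ThermoPol buffer to 1X and reserve a reference aliquot.
3. Cooled samples will receive Thermolabile Exonuclease I at 0.5 µl per 100 µl for 4 minutes at 37 °C.
4. They will rest on ice while the block heats, then spend 1 minute at 80 °C.
5. A final column, washed twice, will be eluted with 10 mM Tris-HCl, pH 8.0.

**Acceptance.** Reference and finished samples will be compared on both native and denaturing gels. A bait passes if it shows full-length DNA with neither primers nor new short species. A new band of intermediate size will be scored as probable dimer, and that bait will be gel-purified or prepared again with the additional column, since further digestion is unlikely to rescue it.

**Limitations.** Support for this precaution is qualitative and comes from a single laboratory. No tolerable primer level has been established, and risk probably varies with concentration and complementarity, so we will judge each promoter on its own gels. Any bait later amplified from plasmid will need gel extraction, because Exonuclease I leaves plasmid intact.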